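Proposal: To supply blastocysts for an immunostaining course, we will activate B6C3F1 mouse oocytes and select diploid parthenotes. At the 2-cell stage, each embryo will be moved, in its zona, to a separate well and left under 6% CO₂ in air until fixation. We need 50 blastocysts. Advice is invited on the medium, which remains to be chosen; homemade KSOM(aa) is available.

Review: Parthenotes placed in individual wells at two cells bring to mind a case where two manipulations, each tolerated alone, do badly together. When mouse parthenotes are also separated into blastomeres, they can largely fail in KSOM(aa), for unknown reasons. That work calls for comparing single-step human IVF media on the split parthenotes themselves.

The problem requires splitting as well as activation, however, and these embryos stay whole inside their zonae. KSOM(aa) is adequate for bringing intact parthenotes to blastocyst, which is all the course needs. Use the available medium at 37°C, and calculate oocyte numbers from the ordinary activation and blastocyst rates for intact parthenotes.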